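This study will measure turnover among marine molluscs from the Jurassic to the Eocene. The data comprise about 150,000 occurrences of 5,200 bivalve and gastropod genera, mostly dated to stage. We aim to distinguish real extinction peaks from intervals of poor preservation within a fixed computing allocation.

We will use Gibbs sampling in PyRate for speed, omitting the customary Gamma heterogeneity among lineages (-mG). Including it risks false convergence, with apparently stationary replicates supporting conflicting preservation rates. The error's size and direction are not established, which rules out later correction.

No run will be accepted alone. Ten age-randomised replicates will be overlaid stage by stage, and large discrepancies will halt pooling. On a tractable subset, we will verify the expected one-to-one agreement with Metropolis-Hastings. Our report will note that lineage-specific preservation went unmodelled.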